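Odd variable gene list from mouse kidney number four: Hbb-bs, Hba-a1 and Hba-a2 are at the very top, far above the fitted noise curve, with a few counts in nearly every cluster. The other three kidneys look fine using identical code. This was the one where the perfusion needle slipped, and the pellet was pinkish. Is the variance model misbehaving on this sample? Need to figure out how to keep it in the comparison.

The model is probably fine. Poor perfusion left red cells in that kidney, and their haemoglobin RNA is reaching your data in two ways. Droplets containing red cells or reticulocytes carry huge globin counts, which produces the extreme variance, while lysed cells release ambient RNA, which puts a few counts in every cluster. Uniform ambient RNA alone would sit near the noise curve.

To see how much of each you have, plot globin fraction against genes detected per barcode. Red cells will be mostly globin with very few genes, whereas kidney cells captured with one will have normal complexity and high globin. Then inspect empty droplets, roughly those under 100 UMIs in the raw matrix. Abundant globin there confirms ambient contamination.

I would process all four kidneys as follows:

- Remove red cells and mixed droplets. A cutoff of 5 to 10% globin is a reasonable start, adjusted to your plot.
- Correct ambient RNA separately per sample with SoupX, using haemoglobin genes to estimate contamination in non-erythroid cells. CellBender on the raw matrices is a good alternative if contamination is heavy.
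- Exclude Hba-a1, Hba-a2, Hbb-bs, Hbb-bt, Alas2 and Bpgm from variable gene selection, and leave globins out of normalisation totals.
- Select variable genes within each sample and favour those shared across kidneys, for example with batch_key in Scanpy.

Kidney four can stay if its cells then align with the matching types from the others, with comparable gene counts and mitochondrial fractions. Run your pseudobulk comparison with and without it, checking that effect sizes agree. If it remains an outlier, report both versions and restrict conclusions to unaffected cell types. Be careful with immune proportions, since retained blood also brings circulating leukocytes that ambient correction won't remove.

Next time a pellet looks pink, give it one to two minutes in ACK lysis buffer and wash twice before loading.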